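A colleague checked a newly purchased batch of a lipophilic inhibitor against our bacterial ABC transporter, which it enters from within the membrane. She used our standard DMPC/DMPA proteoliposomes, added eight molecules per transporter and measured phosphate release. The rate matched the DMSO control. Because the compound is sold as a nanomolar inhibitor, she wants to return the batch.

Good compound could give this result. DMPC/DMPA can support turnover yet mask inhibition, raising the required dose perhaps thirtyfold, possibly because the drug enters that bilayer poorly. That estimate is thinly supported, so she should test it before complaining. She should prepare POPE/POPG (4:1) and standard liposomes at equal lipid-to-protein ratios, titrate both from equimolar to at least 300-fold with an hour's room-temperature preincubation, and normalize each to its own DMSO control. Low-dose inhibition in POPE/POPG would clear the batch. Switching lipids is preferable to heavy dosing, which can disrupt membranes.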